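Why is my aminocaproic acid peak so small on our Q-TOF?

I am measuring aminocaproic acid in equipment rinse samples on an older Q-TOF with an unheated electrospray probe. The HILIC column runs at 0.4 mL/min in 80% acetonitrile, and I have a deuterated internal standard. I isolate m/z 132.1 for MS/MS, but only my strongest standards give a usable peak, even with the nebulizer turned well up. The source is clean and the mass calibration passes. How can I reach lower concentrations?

Best answer: Look at m/z 173.1 first. With an unheated probe and this much acetonitrile, a small amine can appear almost entirely as [M+ACN+H]⁺, 41 units above the protonated molecule. More nebulizing gas and faster LC flow can push it further that way, probably in part through incomplete desolvation. Your total signal could be rising while 132.1 disappears, and isolating that one ion would never tell you.

1. Inject a standard through the column and acquire full scans at your working flow and composition. Flow injection can overstate the share of [M+H]⁺.
2. Try several nebulizer settings at 0.1, 0.2 and 0.4 mL/min. Record both absolute intensities and R = intensity at 132.1 / intensity at 173.1.
3. Raise the drying gas and desolvation temperature. Neither this nor declustering is certain to recover 132.1, and cutting the acetonitrile sharply will cost you HILIC retention.
4. If 173.1 still dominates, make it your precursor. This is the change likely to matter most, and it can lower the quantification limit severalfold. If you must keep 132.1, reduce both nebulizing gas and LC flow.
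5. Choose quantifier and qualifier fragments from the analyte's skeleton, because simple loss of acetonitrile is less selective.
6. Monitor the deuterated standard's adduct too, calibrate on area ratios and lock the source settings.
7. Where both precursors are measurable, compare their calibration slopes, matrix factors and results for real rinses.
8. Calibrate down to your required limit, and confirm accuracy within ±20% and a CV of at most 20% there.

The evidence for this behavior is narrow and may not carry over to your compound or source geometry. Your scans will settle that, and you should keep 132.1 if it performs better in real samples.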